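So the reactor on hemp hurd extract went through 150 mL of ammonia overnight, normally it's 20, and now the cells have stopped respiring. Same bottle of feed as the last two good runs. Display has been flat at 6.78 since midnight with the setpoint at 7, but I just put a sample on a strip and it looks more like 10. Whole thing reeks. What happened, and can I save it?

Your pH reading almost certainly stuck just below setpoint, so the controller kept pumping ammonia. Believe the strip. At pH 10 most of the ammonia is in its toxic free form, and after hours of that the culture is probably dead.

1. Turn off the base pump and feed, and clamp the base line. Ventilate, route the exhaust to extraction, and wear goggles and gloves. If your eyes or throat sting, leave and call your safety contact. Keep bleach away, since it forms toxic chloramines.

2. Confirm the pH on a separate, calibrated meter, handling the sample in a hood. Save the controller log.

3. To try a rescue, spin down 50 mL in capped tubes, wash in neutral buffer, and resuspend in fresh medium. Plate some too. Respiration within a few hours would be encouraging, but start a fresh inoculum now regardless.

4. I'd write off the broth, because neutralizing it leaves a heavy load of ammonium salt. If it holds product worth recovering, assay it first, then add dilute sulfuric or phosphoric acid slowly with stirring and cooling, following the pH offline. Don't autoclave it while it's full of free ammonia, and check your waste route.

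5. Once the vessel is empty, put the probe in pH 7 and 10 buffers. A sluggish response suggests fouling, plausible with hemp extract, so clean and recalibrate it. If it stays at 6.78, suspect a cracked bulb or a wet or shorted connector, since both tend to read near 7. That's my bet with such a flat trace. Swap the cable, then the probe, and if neither helps, check the transmitter for a hold setting or failed input.

Before the next run, check that the probe responds after sterilization and agrees with an offline sample. Set a base cutoff at about twice normal overnight use, or put only 40 mL in the bottle, which limits the damage whatever the electronics do.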